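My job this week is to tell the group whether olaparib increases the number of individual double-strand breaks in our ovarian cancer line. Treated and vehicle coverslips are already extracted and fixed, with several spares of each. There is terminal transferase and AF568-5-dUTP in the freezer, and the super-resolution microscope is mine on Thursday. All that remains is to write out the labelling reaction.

Every end needs a dye to be counted. A one-hour apoptosis recipe loaded with natural dNTPs would miss breaks, probably because those nucleotides are added faster and make some tails wholly nonfluorescent. I'll start Wednesday evening instead, using 50 µM dye-dUTP over 10 µM total dNTPs for 12 hours at 37 °C, kept dark and humid.

Support for those numbers is only qualitative, so I'll vary dNTPs and duration on the treated spares. I want background-subtracted counts to stop rising while a no-enzyme control stays low. Brightness can wait.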